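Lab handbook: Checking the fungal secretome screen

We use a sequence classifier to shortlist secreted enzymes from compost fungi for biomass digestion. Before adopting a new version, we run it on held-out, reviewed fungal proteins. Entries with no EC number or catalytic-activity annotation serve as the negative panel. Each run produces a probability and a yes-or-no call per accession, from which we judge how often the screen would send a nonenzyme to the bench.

1. Download current names, families, EC numbers, reactions, Gene Ontology terms, qualifiers and cautions for the whole panel. Catalysis may be recorded outside the fields we filtered, so counting every positive call as wrong can overstate error.
2. Hide the predictions, so they cannot influence grading.
3. Identify inhibitors, pseudoenzymes and noncatalytic subunits first, because their names often sound enzymatic.
4. Mark explicit catalytic annotations as "enzyme", and name, family or tentative evidence as "likely enzyme". Reserve "nonenzyme" for recognized noncatalytic roles without catalytic evidence, since silence proves nothing. Mark insufficient or conflicting records "uncertain". Read some of each to catch faulty rules.
5. Record each grade's size, mean probability and proportion called positive. This is the decisive comparison, because excess calls in the enzyme grades point toward bad labels, whereas flagged nonenzymes are probably classifier failures.
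6. Report the whole-panel call rate and the supported-nonenzyme rate, both including and excluding uncertain entries from the latter, because obvious nonenzymes may flatter the screen.
7. Note that the grades are unassayed, since homology-based annotations can repeat the classifier's errors.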